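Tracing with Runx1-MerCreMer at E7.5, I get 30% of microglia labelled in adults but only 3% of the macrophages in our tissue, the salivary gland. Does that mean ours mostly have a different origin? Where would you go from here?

Probably, in that most don't come from the early yolk sac wave that makes microglia. Normalising to microglia suggests that roughly 10% do (3 divided by 30), assuming equal labelling of their precursors. The rest could come from later yolk sac progenitors via fetal liver monocytes, or from haematopoietic stem cells (HSCs), since an E7.5 pulse largely misses both.

I'd go in this order:

1. Check blood monocytes in the same mice. If they are also near 3%, your signal needn't reflect any early contribution.
2. Compare gland and brain at E16.5, birth, three weeks and adulthood. A falling ratio means early macrophages are being diluted or replaced.
3. Pulse at E8.5 to favour later yolk sac progenitors and at E9.5 to favour HSCs. These windows overlap, so read them against Kupffer cells and blood monocytes.
4. Use Ms4a3-Cre with a reporter to measure the contribution of monocytes from granulocyte-monocyte progenitors. This is the one new cross I'd pay for, and I'd expect substantial labelling. Shielded bone marrow chimeras are an alternative if you only need adult replacement.

Before breeding anything, split your CD64-positive, F4/80-positive cells by MHCII, CD11c and CD206 or FOLR2, because 3% overall could hide a small, well-labelled subset. Confirm it in sections, as digestion recovers resident macrophages unevenly.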